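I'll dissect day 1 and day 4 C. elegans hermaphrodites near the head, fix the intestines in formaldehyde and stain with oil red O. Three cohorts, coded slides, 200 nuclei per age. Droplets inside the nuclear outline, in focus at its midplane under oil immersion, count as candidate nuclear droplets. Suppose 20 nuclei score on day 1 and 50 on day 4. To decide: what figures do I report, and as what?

The quantity being followed is neutral lipid in an intestinal nucleus, which ends up as a yes or no score for that nucleus. Dissection releases the intestine and may favor its anterior portion, so the result describes the region recovered. Formaldehyde fixes the surrounding protein rather than the lipid, and the alcohol used with oil red O can extract or merge some droplets. Merging changes size and number much more than presence, however, and both ages receive the same treatment. Losses would have to differ greatly by age to create a 2.5-fold difference.

At the microscope, a cytoplasmic droplet above or below the nucleus could project inside its outline. That matters in such a fatty tissue, but these nuclei are large, and requiring sharp focus at the midplane under oil immersion rejects most such overlaps. A droplet in a deep infolding of the envelope could still pass, and infoldings may increase with age. This would matter for a claim of proven nucleoplasmic location, which needs an envelope marker or electron microscopy, but the term candidate already allows for it.

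The same focal rule leaves behind very small droplets and those away from the midplane. The count is therefore a frequency under a stated criterion, rather than a census of the whole nuclear volume. Finally, each nucleus counts once however many droplets it holds, so the number says nothing about total lipid.

The figures to report are 10% (20 of 200) on day 1 and 25% (50 of 200) on day 4, as the percentage of scored intestinal nuclei with at least one oil red O-positive candidate nuclear droplet at the midplane. That is an increase of 15 percentage points, or 2.5-fold. The three cohort values and the number of animals should accompany these figures, with uncertainty reflecting that nuclei are grouped within worms.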